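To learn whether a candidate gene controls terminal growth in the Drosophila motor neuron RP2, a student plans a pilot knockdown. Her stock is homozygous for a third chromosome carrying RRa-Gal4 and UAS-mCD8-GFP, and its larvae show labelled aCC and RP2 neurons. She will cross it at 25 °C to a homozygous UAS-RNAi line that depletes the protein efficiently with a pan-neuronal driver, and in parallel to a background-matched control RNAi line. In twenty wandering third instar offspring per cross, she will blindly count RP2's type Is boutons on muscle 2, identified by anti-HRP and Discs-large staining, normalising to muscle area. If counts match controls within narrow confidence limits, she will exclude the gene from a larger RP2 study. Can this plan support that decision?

Excluding the gene requires that normal bouton counts come from RP2 neurons that actually lacked the protein. The counting itself is well designed. Blinding limits observer bias, the matched RNAi line controls for background, and normalisation allows for muscle size. Discs-large staining distinguishes the weakly outlined Is boutons from the Ib boutons on muscle 2, and narrow confidence limits would address sampling noise.

The remaining issue is whether the evidence for knockdown carries over to the scored cells. Pan-neuronal depletion shows that the hairpin works, but with a different driver of different strength and timing. Labelling in the stock shows that RRa-Gal4 can act in RP2, but those larvae carry two copies of both driver and reporter. The offspring will carry only one of each, with the hairpin providing a further UAS target for Gal4.

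Expression may consequently be weaker or absent in some segments. Timing matters too, since RRa uses an even-skipped regulatory element active in the embryo, whereas most boutons are added over the following days of larval growth. Membrane GFP is stable, so visible label does not establish that enough hairpin is made throughout that period.

Nothing in the planned readout would reveal such a shortfall. Anti-HRP and Discs-large identify terminals whether or not their neuron expressed Gal4, so unaffected cells would be counted as knockdowns. The result could then match controls very precisely even if the gene is essential for growth. Scoring only GFP-positive terminals would remove non-expressing cells, but would still leave the extent of depletion unknown.

As it stands, therefore, the plan cannot justify exclusion. The student should run the crosses with two additions. She should score GFP-positive RP2 terminals in both groups, and stain for the protein in labelled RP2 cell bodies of the actual offspring, early in larval life and at third instar, against the control cross. Matching counts support dropping the gene only if depletion is strong at both stages. Otherwise, it should stay in the larger study.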